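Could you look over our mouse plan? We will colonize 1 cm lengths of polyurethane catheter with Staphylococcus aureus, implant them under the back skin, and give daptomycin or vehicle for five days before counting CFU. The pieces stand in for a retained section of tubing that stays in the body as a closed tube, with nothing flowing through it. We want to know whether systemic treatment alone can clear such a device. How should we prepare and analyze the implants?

The usual approach is to implant whole tubes, and its weakness is that an active antibiotic may look ineffective in them. Vancomycin can fail against S. aureus in intact pieces yet lower counts on pieces split lengthwise, although splitting has not been established as the cause. If you were asking whether daptomycin has any activity against biofilm, I would have you compare both forms before accepting a negative result.

You are asking whether it clears a closed device, however. Any protection that the tube gives the bacteria belongs in your answer, and opening it would change the question.

Cut all pieces from one batch and leave them whole. Coat them overnight in fetal bovine serum, inoculate, rinse, and plate spares to confirm even adhesion. Begin dosing once untreated counts plateau, with several mice per group. At removal, average log10 CFU within each mouse and subtract the treated group mean from the vehicle group mean. Also record which pieces yield no growth. If bacteria persist, conclude that this regimen does not clear the closed device.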